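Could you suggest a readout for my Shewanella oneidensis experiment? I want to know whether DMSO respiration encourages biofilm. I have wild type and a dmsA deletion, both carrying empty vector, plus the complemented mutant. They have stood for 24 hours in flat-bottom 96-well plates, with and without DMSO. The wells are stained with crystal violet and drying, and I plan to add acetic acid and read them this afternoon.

Each well's stain comes from two populations: a ring at the air–liquid interface and a film on the oxygen-poor bottom. DMSO may mainly increase the bottom film, while an empty vector can thicken the ring enough to conceal a doubling once everything dissolves together.

Before adding acid, photograph the wells from the side and below. Score ring and bottom separately, then compare each strain's DMSO response by region. Also run plasmid-free wild type and mutant, with and without DMSO. They test the gene's role and show whether your vector shifts the baseline, which may not happen in every strain.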